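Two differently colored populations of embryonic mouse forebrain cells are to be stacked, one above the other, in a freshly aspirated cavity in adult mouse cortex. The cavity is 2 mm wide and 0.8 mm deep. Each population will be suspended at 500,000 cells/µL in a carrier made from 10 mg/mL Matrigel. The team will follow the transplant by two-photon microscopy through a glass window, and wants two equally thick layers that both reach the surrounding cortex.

**1. Which carrier should the team begin with, and why?**

Both layers should start at one part Matrigel to four parts medium, giving 2 mg/mL. It is tempting to make the bottom layer richer, since it supports the top and general advice puts firm gels at 3-4 mg/mL or above. Yet a crowded suspension within cavity walls sets adequately at 1:4. Moving to 1:3 or 1:2 tends to make graft size erratic and leave gaps beside the host. The walls and cells may provide support while a soft matrix permits spreading, but that explanation is untested.

**2. How are the layers placed?**

Note the lot's protein concentration and resuspend each population in cold carrier. The full formulation contains VEGF at 20 ng/mL and methylprednisolone, though how much either matters is unknown. Irrigate until the cavity stops bleeding, which generally takes 5-20 minutes.

Each layer occupies π × radius² × depth, or π × 1² × 0.4 = 1.26 µL. Neighboring tissue takes up fluid, so allow roughly 0.5 µL extra overall, adjusting to the visible level. Deliver the lower layer and leave it for 20-30 minutes. Add the upper layer, give it 10-30 minutes to gel, and seal with the coverslip. A layer that remains liquid at ten minutes may simply need longer.

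**3. How can the team tell whether the choice suits its preparation?**

Support for this ratio is limited, and findings elsewhere are mixed, so the team should pilot 1:3, 1:4 and 1:5 with its own lot. At about two weeks, it should examine area, animal-to-animal variation, border contact and how evenly cells populate each layer. Vessel density needs its own comparison with the opposite hemisphere, because 1:5 may vascularize better despite yielding smaller grafts. If layers set but fail to meet the walls, the next mix to test is a thinner one.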